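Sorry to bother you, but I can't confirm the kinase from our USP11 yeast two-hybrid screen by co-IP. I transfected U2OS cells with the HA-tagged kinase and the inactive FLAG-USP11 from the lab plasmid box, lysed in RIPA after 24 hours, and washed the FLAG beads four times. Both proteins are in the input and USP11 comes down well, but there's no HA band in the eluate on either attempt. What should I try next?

Try a gentler lysis buffer, and run wild-type USP11 beside the mutant. These are the causes I'd consider, likeliest first.

1. RIPA is breaking the complex, as its SDS and deoxycholate often do. Use 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and 10% glycerol with protease and phosphatase inhibitors. USP11 is largely nuclear, so add Benzonase and 2 mM magnesium chloride for 30 minutes on ice. Bind about 1 mg of fresh lysate for two hours at 4 degrees, then wash three times quickly with 0.1% NP-40 buffer.
2. The mutant binds differently from your two-hybrid bait. Sequence the plasmid to see what it really carries. Catalytic Cys-to-Ala substitutions make some deubiquitylases hold ubiquitin tightly, which can compete with a ubiquitylated substrate. If yours is C318A, compare it with C318S as well as wild type.
3. The interaction is too transient to survive washing. Crosslink PBS-washed cells with 1 mM DSP for 30 minutes at room temperature, quench with 20 mM Tris for 15 minutes, and use reducing sample buffer to reverse the links.
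4. Binding needs a ubiquitylated or activated kinase. Try 10 µM MG132 for four hours, or the kinase's usual stimulus.

For the next experiment, run empty FLAG vector, wild type and mutant in the gentle buffer, each with and without DSP. Recovery with both constructs implicates RIPA, recovery with wild type alone implicates the mutant, and recovery only with DSP suggests a labile complex. Load 2% input against half the eluate. If the kinase is near 50 kDa, use HRP-conjugated anti-HA to avoid heavy chain signal, and include a known partner such as USP7 as a positive control.

If everything stays blank, pull on HA instead, move the tags or try proximity ligation. Also check whether the two-hybrid prey was a fragment, because its binding site may be buried in the full-length kinase.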